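Dear student,

Lowering the pH from 7.5 to 6.5 can multiply the output of some RNA-making enzymes from bacterial viruses. Anyone screening them only in the alkaline buffer of the familiar T7 enzyme might throw them away.

Likewise, newborn mouse pituitary cells look unremarkable at forming organoids in a rich medium developed for adults. In a leaner one they far outperform adult cells, possibly because they supply several growth factors themselves. Both recipes handicap the newcomers they were never designed for.

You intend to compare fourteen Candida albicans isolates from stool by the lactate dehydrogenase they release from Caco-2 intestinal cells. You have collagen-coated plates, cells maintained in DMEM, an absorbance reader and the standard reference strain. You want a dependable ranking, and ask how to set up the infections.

Carrying DMEM over would make it your borrowed recipe, with the reference as your T7. Most vaginal isolates filament poorly in serum-free DMEM and can look harmless while the reference causes damage. Yours might be underrated too, though gut isolates and Caco-2 cells need their own test.

Begin with what distinguishes vaginal isolates: serum-free, phenol red-free RPMI-1640, one yeast per 100 epithelial cells, and 24 hours. Run several isolates and the reference this way beside serum-free DMEM, with uninfected controls for each. Adopt RPMI if your monolayers stay healthy and it gives hyphae and repeatable damage across more of the isolates.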